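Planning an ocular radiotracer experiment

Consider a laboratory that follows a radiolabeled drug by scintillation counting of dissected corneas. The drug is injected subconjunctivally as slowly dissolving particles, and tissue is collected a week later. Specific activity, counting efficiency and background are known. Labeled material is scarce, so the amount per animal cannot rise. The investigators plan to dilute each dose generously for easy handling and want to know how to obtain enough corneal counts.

Tissue counts from a particulate depot depend on the volume injected as well as the activity given. At the same dose, a small, concentrated deposit can yield severalfold more drug in the cornea or retina. Dilution enlarges the area for absorption, but it may also bring more conjunctival blood vessels and lymphatics into contact with the drug. A step taken for convenience can thus cost much of the signal.

Begin with the least volume that can be delivered reliably. Its lower bound is the dose divided by the product of loading fraction and maximum injectable solids concentration. For example, 180 µg at 60% loading and 50 mg/mL requires 6 µL. Count trial ejections to verify the delivered activity, place the depot anteriorly for the cornea, and count a swab of any reflux.

Because this effect has little testing behind it, include a group given the same particles and excipients in extra saline. Choose counting times to suit that group's potentially weaker signal, and remember that total radioactivity includes labeled metabolites.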